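Anyone estimating a harvest of ammonia-oxidising archaea from their nitrite output may count cells that do not exist. When ammonium is increased without extra pyruvate, division can stop while nitrite still accumulates, probably because peroxide removal has exhausted the pyruvate.

Stretched mouse muscle offers similar false comfort. In simple buffer its growth signals fire, yet protein synthesis shows no clear rise, as it does in complete medium, possibly for want of nutrients. Each system displays a reassuring signal that says nothing about whether it is adequately supplied.

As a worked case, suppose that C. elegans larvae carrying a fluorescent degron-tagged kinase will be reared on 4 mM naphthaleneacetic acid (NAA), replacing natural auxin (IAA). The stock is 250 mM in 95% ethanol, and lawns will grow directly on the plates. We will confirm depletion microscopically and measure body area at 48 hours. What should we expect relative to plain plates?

The plan verifies that the treatment acts, but takes nourishment on trust, and growth is limited by whatever runs short. Vanishing fluorescence, like nitrite or muscle signalling, can look perfect during a shortage. Here the scarce item would be bacteria, so treated worms may be smaller whatever the kinase does, exaggerating its importance.

Substituting NAA should not be expected to protect the lawn. At 4 mM, both free acids from ethanol support poorer growth than the potassium salt, K-NAA, from water. The size and cause of the gap are unknown, but a shared active ion does not make preparations equivalent.

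First calculate the solvent control: 95% × 4/250 = 1.52% ethanol. Compare identically seeded lawns, and try 1 mM auxin, raising it only if depletion is inadequate. Finally, as K-NAA and IAA can yield different phenotypes with no consistent winner, pilot both on body area, with solvent and untagged controls.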